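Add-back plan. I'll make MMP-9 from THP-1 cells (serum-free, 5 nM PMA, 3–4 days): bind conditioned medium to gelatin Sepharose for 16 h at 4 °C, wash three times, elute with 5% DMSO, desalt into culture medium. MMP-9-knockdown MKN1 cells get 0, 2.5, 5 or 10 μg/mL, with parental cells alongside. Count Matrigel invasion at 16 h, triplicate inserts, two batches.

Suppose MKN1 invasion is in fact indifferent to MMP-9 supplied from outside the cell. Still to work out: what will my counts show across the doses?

At 92 kDa, 2.5–10 μg/mL MMP-9 is roughly 25–110 nM. If that is inert, any trend must come from something accompanying it.

Gelatin also captures fibronectin and MMP-2, but MMP-9 is the dominant gelatin-binding product of PMA-treated THP-1 cells, and serum-free culture removes the main fibronectin source. Even 10% contamination would supply only 1 μg/mL, beside Matrigel at hundreds of micrograms per millilitre or more and, with a 10% serum attractant, a few micrograms per millilitre of fibronectin. Minor, mostly latent MMP-2 should add little. TIMP-1 can travel bound to proMMP-9, possibly at tens of nanomolar, but it poorly inhibits MT1-MMP, a principal pericellular protease, so substantial suppression is unlikely.

Small molecules could also carry over. PMA starts at 5 nM, and three washes plus desalting should remove it by roughly a thousandfold or more, leaving picomolar amounts even after tenfold concentration. Desalting should cut DMSO to about 0.25% or less before further dilution. Neither is likely to move a 16-hour count.

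The counts should therefore be essentially flat from 0 to 10 μg/mL in both batches, remaining at the untreated knockdown level. If knockdown lowered invasion relative to parental cells, that gap will persist at every dose.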